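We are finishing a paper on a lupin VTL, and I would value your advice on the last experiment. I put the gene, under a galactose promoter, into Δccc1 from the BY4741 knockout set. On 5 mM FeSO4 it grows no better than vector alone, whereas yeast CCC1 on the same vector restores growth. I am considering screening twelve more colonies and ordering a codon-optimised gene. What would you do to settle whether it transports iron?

Hold the order and put your existing plasmid into DY150 Δccc1. Some plant VTLs restore growth in this W303-derived background while appearing inactive in BY4741. Twelve more colonies would all share that limitation, and success with Ccc1 does not show that you could see a weaker transporter.

1. Ask another laboratory for the DY150 mutant and its parent.
2. Transform the mutant separately with your construct, empty vector, Arabidopsis VIT1 and, if available, a VTL that is known to work. Give the parent empty vector.
3. Plate a fivefold dilution series on galactose medium minus uracil, both with and without 5 mM FeSO4.
4. Verify that all rows grow on the plain plate and that iron holds back the empty-vector mutant while positive controls grow. Adjust the dose if necessary.
5. Count reproducible improvement over that mutant as rescue, even if partial.
6. Only if DY150 also gives nothing, reduce the iron and examine protein levels and localisation.

This advice rests on limited evidence, so your protein may fail in both. Until you know, the manuscript should name BY4741 and call the negative inconclusive because complementation can depend on background.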